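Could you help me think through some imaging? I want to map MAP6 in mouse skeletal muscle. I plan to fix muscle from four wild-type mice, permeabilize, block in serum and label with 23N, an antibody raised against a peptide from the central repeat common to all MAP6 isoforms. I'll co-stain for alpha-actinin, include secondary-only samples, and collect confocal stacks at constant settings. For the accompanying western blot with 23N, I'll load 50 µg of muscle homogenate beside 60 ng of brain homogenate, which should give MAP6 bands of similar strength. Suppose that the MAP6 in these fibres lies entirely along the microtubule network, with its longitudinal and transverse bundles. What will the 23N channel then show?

The most informative detail is your western loading. If 50 µg of muscle matches 60 ng of brain, MAP6 is roughly 800 times scarcer in muscle per unit of protein. That makes me wonder what else 23N will bind. Weak cross-reactivity that is negligible in brain can rival or exceed such a small specific signal, especially in fibres packed with myofibrillar proteins. A blot separates those proteins from MAP6 by size, whereas an image adds all their signals together.

Concentration on microtubules would help local contrast, but you cannot count on it to overcome that scarcity. Your controls would not settle the matter either. Secondary-only samples reveal autofluorescence and secondary binding, but say nothing about off-target binding by 23N. Alpha-actinin marks the Z-discs, yet both transverse microtubules and unrelated sarcomeric proteins could give stripes near them.

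Stain MAP6-knockout muscle alongside wild-type at identical settings, and add a tubulin co-stain. Only signal lost in the knockout can be assigned to MAP6. Peptide competition is insufficient because it also blocks cross-reactive binding. If the genotypes look alike, tagged MAP6 expressed at a low level is an alternative.

Even with all the MAP6 on microtubules, the 23N channel will probably be dominated by background, perhaps diffuse or convincingly striated, with the true lattice faint or invisible. The exact pattern cannot be predicted, and wild-type images alone will not give you a trustworthy map.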